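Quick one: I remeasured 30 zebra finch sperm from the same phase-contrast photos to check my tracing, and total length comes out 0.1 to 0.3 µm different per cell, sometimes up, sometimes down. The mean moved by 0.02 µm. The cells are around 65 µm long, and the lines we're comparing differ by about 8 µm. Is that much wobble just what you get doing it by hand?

Yes, that's normal for tracing by hand, and it's good repeatability. A difference of 0.1 to 0.3 µm is under 0.5% of a 65 µm cell, and typically amounts to a pixel or two in where you place the ends or follow the curve.

The differences go both ways and the mean moved by only 0.02 µm, so there's no sign that your tracing has drifted. Your 8 µm difference between lines is more than 25 times the largest discrepancy, so carry on as you are. Keep the 30 pairs, since they give you a repeatability figure for the methods section.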